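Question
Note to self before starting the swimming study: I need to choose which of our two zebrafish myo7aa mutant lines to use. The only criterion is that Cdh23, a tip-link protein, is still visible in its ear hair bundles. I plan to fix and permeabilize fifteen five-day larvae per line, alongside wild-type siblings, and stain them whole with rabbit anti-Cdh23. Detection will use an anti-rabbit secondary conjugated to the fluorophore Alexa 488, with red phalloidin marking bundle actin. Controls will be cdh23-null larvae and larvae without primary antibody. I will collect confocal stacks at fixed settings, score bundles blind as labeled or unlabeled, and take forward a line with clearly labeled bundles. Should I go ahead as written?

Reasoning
The costly mistake would be choosing a line whose bundles look green without containing Cdh23. Rabbit antibody could stick to dense stereocilia or recognize a related protein, but it should then label the cdh23-null bundles too. Autofluorescence and stray secondary would appear without primary antibody. Phalloidin signal leaking into the green channel would give convincingly bundle-shaped labeling, but both controls would show it at the same fixed settings.

A subtler possibility is that damaged bundles trap antibody. From knowledge of the system, myo7aa mutants have splayed bundles, so tidy wild-type bundles would be a poor guide to their background. However, cdh23 nulls also have splayed bundles, which makes them a well-matched negative for this artifact. That resemblance also helps keep the scoring blind.

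Real Cdh23 stranded in the cell apex could be mistaken for bundle labeling, especially since myosin VIIa helps position bundle proteins. Confocal stacks with phalloidin should separate the two, because ear bundles project several micrometres above the cell surface. Protein could also sit in the bundle without forming working tip links, and this stain could not tell. The criterion, though, is only that Cdh23 is visible there, so function need not be established.

In the other direction, a suitable line could look unlabeled if fixation masked the epitope or antibody failed to enter the ear. Wild-type siblings would then be unlabeled as well, exposing a failed stain. Phalloidin distinguishes missing bundles from unlabeled ones, and fifteen larvae per line make it unlikely that a few poorly permeabilized specimens will decide the outcome. Yes-or-no scoring could overlook a partial reduction, but ranking protein levels is not the purpose.

Each plausible route to a wrong choice is thus already covered, and clear labeling that is absent from both negative controls can be taken as Cdh23 with good confidence. Go ahead without additions, and take forward a line with clearly labeled bundles.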